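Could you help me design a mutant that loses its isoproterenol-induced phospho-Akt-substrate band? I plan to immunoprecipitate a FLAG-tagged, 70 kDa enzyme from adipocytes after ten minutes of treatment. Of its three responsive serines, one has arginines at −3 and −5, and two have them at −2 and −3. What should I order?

Only one candidate fits the official description, and filtering on a description drawn from typical cases discards real but unusual ones. In gene function catalogues, deleting every category filed beneath an animal process also deletes some that properly describe plant roots.

Your discards would be the two partial matches. You would predict too much signal loss, and might read a surviving band as evidence that the consensus serine is unphosphorylated.

Phospho-Akt-substrate antibodies can detect PKA-type sites lacking the −5 arginine, so expect a single mutant to keep the band. Order all three single alanine mutants, the doubles and the triple. Blot them beside wild type, with and without isoproterenol, and divide by recovered FLAG protein. Choose a combination whose induction falls to background, and check that it still has enzyme activity.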